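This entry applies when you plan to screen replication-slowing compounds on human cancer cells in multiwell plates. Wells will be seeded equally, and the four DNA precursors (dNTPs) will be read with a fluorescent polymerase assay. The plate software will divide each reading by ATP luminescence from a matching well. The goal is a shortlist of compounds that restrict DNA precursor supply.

1. Choose each compound's lowest replication-slowing dose, and count dye-excluding cells in matching wells. Death complicates raw signals: in *Sulfolobus solfataricus*, hydroxyurea depresses viability and nucleotide amounts even as dATP, dGTP and dTTP gain on the RNA precursors (NTPs).

2. Stain a parallel plate for DNA content, because redistribution through the cell cycle can alter average pools.

3. Measure all four NTPs by chromatography in the extracts used for dNTPs. Methyl methanesulfonate, SN38 and gemcitabine can raise major NTPs two- to threefold per cell in human cancer lines. Any compound doing that to ATP could become a false hit.

4. Divide by summed NTPs only where NTPs per intact cell match vehicle wells. Elsewhere, divide by intact cells, since a moving reference distorts the result.

5. Review each dNTP against controls from your own line. The ones that accumulate depend on drug and cell type, and published results are inconsistent between laboratories.

6. Shortlist compounds that markedly reduce any dNTP per intact cell, and test them directly on ribonucleotide reductase, the enzyme that supplies these precursors.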